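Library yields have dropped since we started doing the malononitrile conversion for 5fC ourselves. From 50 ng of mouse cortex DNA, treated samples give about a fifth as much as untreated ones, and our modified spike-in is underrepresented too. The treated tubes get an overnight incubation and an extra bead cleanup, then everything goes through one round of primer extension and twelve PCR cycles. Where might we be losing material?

My first suspect is the extra bead cleanup, followed by inhibitor carryover and damage or adsorption overnight. Genomic 5fC is too rare, even in cortex, for stalling at adducts to explain an 80% loss.

Split one spiked sample four ways: untreated, cleanup only, overnight without malononitrile plus cleanup, and full treatment. Measure recovery by Qubit and fragment size before extension, then run qPCR neat and diluted tenfold.

If cleanup alone loses material, use 1.8 volumes of beads, avoid overdrying and elute warm for ten minutes. If the mock incubation does, use low-bind tubes, a heated lid and carrier that can't enter the library. Good recovery with amplification that improves on dilution means carryover, so add a wash or switch to a column. If only full treatment degrades the DNA, use fresh malononitrile and check the reaction's pH.

The spike-in may be a separate problem if its share of reads has fallen. A short one is preferentially lost on beads, while a heavily modified one can stall the polymerase. Compare it with an unmodified version of equal length, and if only the modified one drops, lengthen the extension or use a spike-in with a single 5fC.

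Meanwhile, increase the input if you can, since extra PCR cycles won't restore lost complexity.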